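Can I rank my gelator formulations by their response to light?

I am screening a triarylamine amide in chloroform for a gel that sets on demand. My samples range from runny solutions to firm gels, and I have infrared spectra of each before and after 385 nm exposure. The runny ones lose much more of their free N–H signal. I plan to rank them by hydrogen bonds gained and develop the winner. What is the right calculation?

Report every gain as an upper limit, and don't choose a winner from those limits. Compute α = 1 − A/(cℓε), where A is the 3433 cm⁻¹ area, c total gelator concentration, ℓ path length and ε the integrated molar absorptivity of unassociated neutral gelator. The gain is at most α(after) − α(before), and could be zero.

The reason is photo-oxidation. Radical cations seem to associate with neutral molecules, so a few percent can disturb several times their number, which defeats simple subtraction. In runny samples this might mimic a gain of around twenty points. It matters less in gels that are already mostly assembled.

Look instead for 3290 and 1655 cm⁻¹ bands growing beyond dark controls of equal age and thermal history, confirmed promptly by scattering. Red-shifted bands near 3200 and 1566 cm⁻¹ don't qualify, because oxidised and mixed-valence species absorb there.

Few compounds have been examined, so test yours. If N–H loss keeps pace with 1566 cm⁻¹, 820 nm and TEMPO-calibrated EPR, suspect oxidation. Quote the radical percentage with each limit.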